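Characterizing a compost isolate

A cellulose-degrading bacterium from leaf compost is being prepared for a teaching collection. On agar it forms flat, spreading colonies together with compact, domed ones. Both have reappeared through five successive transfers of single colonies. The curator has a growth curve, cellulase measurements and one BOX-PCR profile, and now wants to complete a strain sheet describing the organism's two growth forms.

Before a strain sheet can be written, the culture must be shown to contain one strain. Repeated transfer does not establish this. Different bacteria can remain attached under the loop, probably in clumps, and grow into one tidy colony. Every transfer then carries both onward, and the cellulase activity may belong to only one of them.

Begin by running BOX-PCR on three or more independent cultures. Substantially different profiles point toward a mixture, while a lone inconsistent band is weak evidence.

The essential operation is to pull the cells apart before plating. Place one colony in buffer containing sodium deoxycholate and vortex it for a full five minutes at the highest setting. No standard concentration is established, so prepare several dilute solutions and one tube without detergent. Work with a concentration that leaves both forms alive. Many Gram-positive bacteria are sensitive to deoxycholate, and a plate on which one partner has died looks deceptively pure.

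Spread serial dilutions and keep the plates for a week or longer, since one partner may emerge days after the other. Subculture several colonies of each form, and verify that each line yields only its own form and a consistent profile. Then sequence the 16S rRNA gene, with housekeeping genes or MALDI-TOF as support. Even if the species names agree, compare the profiles, which can distinguish strains within a species.

Lines that breed true and differ genetically are co-isolated strains. Each requires its own sheet, growth curve and cellulase assay. Dimorphism becomes reasonable when the forms match genetically, particularly if well-dispersed cells continue to produce both. Until then, the sheet should read "two colony types, purity unresolved."

Support for this treatment is slender and comes from root-nodule isolates. How often such mixtures occur is unknown, as is whether deoxycholate outperforms agitation alone. The detergent-free tube lets you check the latter for your material.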